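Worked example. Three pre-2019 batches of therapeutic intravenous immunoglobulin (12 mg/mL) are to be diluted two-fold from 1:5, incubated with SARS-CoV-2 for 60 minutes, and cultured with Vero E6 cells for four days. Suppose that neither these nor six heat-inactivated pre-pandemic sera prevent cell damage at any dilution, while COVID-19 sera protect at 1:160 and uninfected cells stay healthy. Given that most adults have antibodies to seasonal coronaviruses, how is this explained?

Let's begin with what the assay asks of an antibody. To keep the cells intact for four days, it must block nearly all of the infectious inoculum. Merely binding the virus isn't enough.

The method was built around serum, so we're assuming a serum-like antibody concentration in a fluid that cells tolerate. Does purified immunoglobulin qualify? At 12 mg/mL, we have about the IgG concentration of adult serum, and 1:5 gives us 2.4 mg/mL before virus is added. That makes it a fair comparison. It largely lacks IgM, IgA and complement, but lasting serum antibody from past infections is mainly IgG, which can block entry without complement.

We might also wonder whether acidity or stabilisers in the product damage the cells and hide protection. They would have to do so at every otherwise protective dilution, despite being diluted in buffered medium. That is unlikely, and our six sera contain no such additives yet give the same result. Meanwhile, protection by COVID-19 sera at 1:160 shows that we can detect neutralisation.

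So what do the seasonal antibodies recognise? Those that neutralise 229E, NL63, OC43 and HKU1 mostly target the receptor-binding parts of their spikes, which differ greatly from those of SARS-CoV-2. Even NL63, which also uses ACE2, grips it with a differently built domain. Cross-reactivity falls mainly on nucleocapsid, hidden inside the particle, and on conserved parts of the S2 stalk, where antibodies usually neutralise weakly or not at all. Pooling thousands of donors also dilutes any rare, potent cross-neutraliser.

We can therefore take the result at face value. Seasonal coronavirus antibodies may bind SARS-CoV-2, but they don't measurably neutralise it here: titres are below 1:5, more than 32-fold lower than in the COVID-19 sera. Effects through T cells or Fc-dependent mechanisms lie outside what we've measured.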